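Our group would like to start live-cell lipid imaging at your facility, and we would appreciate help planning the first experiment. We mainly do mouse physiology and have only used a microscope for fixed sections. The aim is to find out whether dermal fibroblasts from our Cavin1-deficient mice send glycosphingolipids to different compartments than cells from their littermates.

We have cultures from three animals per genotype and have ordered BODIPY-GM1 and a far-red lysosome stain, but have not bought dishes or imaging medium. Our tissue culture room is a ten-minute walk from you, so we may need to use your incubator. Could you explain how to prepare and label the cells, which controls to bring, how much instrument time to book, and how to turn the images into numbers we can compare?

Label at the facility, since trafficking would continue during the walk. Caveolae bud slowly, so missorting may need hours of lipid excess to appear. This varies between systems, so pilot both long and brief labeling.

1. Buy 35 mm #1.5 glass-bottom dishes, phenol red-free HEPES medium and fatty acid-free BSA. Arrange incubator space and bring cells a day early, aiming for 60% confluence.

2. Leave 5 µM BSA-complexed BODIPY-GM1 on for 3 hours at 37 °C. Wash, then chase for 60 minutes at 37 °C, adding lysosome stain for the last 30. Strip surface probe with several cold 5% BSA washes and image promptly.

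3. Bring unstained and single-stained controls. Also label dishes for 30 minutes at 4 °C, keeping some cold and warming others for 15 minutes. These should match between genotypes.

4. Book three confocal hours for the pilot, then three four-hour sessions, each with one littermate pair and identical settings. Start labeling five hours beforehand.

5. In Fiji, measure the fraction of background-subtracted GM1 signal inside lysosomes, blinded, in about 30 cells per mouse. Compare mouse averages.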